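Anyone converting rat fat stromal cells into oligodendrocytes, which make myelin, would assume that gaining the marker O4 means success. Yet I read that the factor Sox10 alone turns it on in flat cells that haven't fully converted. Scoring O4 therefore flatters incomplete recipes.

Fly geneticists have similar trouble. Genetic switches catalogued as specific to salivary glands can kill every larva when linked to a cell-death gene, although glandless larvae can survive. The switches probably work in vital tissues too. In both cases, a label's reputation goes beyond the places where anyone checked it.

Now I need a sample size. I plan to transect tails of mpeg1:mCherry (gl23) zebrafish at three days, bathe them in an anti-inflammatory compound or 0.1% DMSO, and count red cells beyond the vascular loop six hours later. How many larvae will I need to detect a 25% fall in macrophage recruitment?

I too am letting one label define a population, so anything else that carries it enters my mean and variance. Red fluorescence is my O4, and my unconverted cells are neutrophils, some of which express this transgene. With the neutrophil reporter mpx:GFP (i114) alongside, about 14% of all labelled cells at such wounds show both colours. The figure is only about 2% with the colour-swapped lines, which no analogy could have told me.

If macrophages were 40% of labelled cells, neutrophils would supply about a quarter of my red count. Blocking them alone could produce my whole effect, and extra larvae would only make me surer of the wrong answer.

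Unlike the fly workers, I can keep my line, since I am only counting. I'll cross it to i114 and take pilot stacks in both channels, with thresholds from single-transgenic siblings. Cells evenly filled with both colours will be neutrophils. I'll calculate the sample size from the mean and variance of red-only counts per larva.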